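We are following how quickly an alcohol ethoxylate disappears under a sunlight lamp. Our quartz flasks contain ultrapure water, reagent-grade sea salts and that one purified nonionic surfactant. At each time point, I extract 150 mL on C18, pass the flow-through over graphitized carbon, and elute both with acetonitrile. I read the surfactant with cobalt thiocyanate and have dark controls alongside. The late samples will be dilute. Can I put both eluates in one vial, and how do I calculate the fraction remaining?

Yes, one vial per sample is appropriate. Pooling causes trouble in mixtures of surfactant classes, where it brings together material that the cartridges had partly sorted. Cationics then add to the cobalt thiocyanate response, and anionics suppress the cationic assay. Your flasks were made with a single nonionic, so neither interference is in play. Both cartridges recover some of your compound, and combining their eluates will help with the dilute samples.

Evaporate the pooled solvent under nitrogen, take up the residue in a known volume of water, and assay 1.5 mL against standards of the same ethoxylate. Subtract the absorbance of a blank taken through both cartridges, divide by the calibration slope, and allow for any additional dilution. Multiply by the extract volume over 150 mL to obtain the flask concentration.

Divide each value by the starting value and compare the curve with your dark controls. Extraction will be incomplete, so run salt-water standards near your highest and lowest concentrations to confirm that recovery stays similar across the series.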